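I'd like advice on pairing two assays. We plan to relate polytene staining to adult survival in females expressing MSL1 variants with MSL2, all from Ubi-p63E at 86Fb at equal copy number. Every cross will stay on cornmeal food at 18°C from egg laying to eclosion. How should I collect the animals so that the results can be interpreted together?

Joining two assays assumes that the animals in each carry comparable amounts of protein, which can fail if they are raised differently. With these transgenes, females have more MSL1 and MSL2 at 18°C than at 25°C, for unknown reasons and unlike the GAL4/UAS pattern. Spreads from cool larvae can thus represent a higher dose than survival counts from warm crosses.

That mismatch requires two rearing temperatures, and your animals all develop at one. Collect in the ordinary way. Set up replicate uncrowded vials, take wandering female larvae from some for spreads, and leave the others for adult counts. Score until eclosion finishes, and compare staining with survival directly.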